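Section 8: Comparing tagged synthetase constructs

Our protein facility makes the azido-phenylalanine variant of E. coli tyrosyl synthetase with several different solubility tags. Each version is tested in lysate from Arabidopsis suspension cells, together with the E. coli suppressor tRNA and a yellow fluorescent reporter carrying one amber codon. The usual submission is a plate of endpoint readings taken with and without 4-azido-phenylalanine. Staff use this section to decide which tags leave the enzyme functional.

These readings arise when charged suppressor tRNA lets a ribosome pass the amber codon and finish the reporter. Any enzyme that charges the tRNA can produce light. In tobacco BY-2 lysate, host synthetases appear to load the azide onto this tRNA, giving analogue-dependent signal with no engineered enzyme. If Arabidopsis does likewise, a tag that destroys activity could pass. The host explanation rests on limited fluorescence data from tobacco, so test it here directly.

1. Include replicate wells lacking only the synthetase (H) on every plate. This is the essential step, because it sets the level each construct must exceed.

2. Alongside them, run complete reactions (C), analogue-free reactions, a template-free blank and an amber-free reporter (R). The last three reveal natural amino acid readthrough, background and expression capacity. Begin with 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM enzyme.

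3. Add each construct as purified protein. Carrying over lysate that is still making synthetase can sharply depress yield, probably through competition for expression machinery.

4. Subtract the blank and record C/R for total suppression, H/R for host-only suppression and (C − H)/R for gain. The routes share tRNA and ribosomes, so do not report gain as a rate or as the fraction charged by the construct.

5. Pass a construct only when C reproducibly exceeds H. Mark a tie or flat titration as unresolved, since the enzyme could be inactive or masked. When both values approach R, lower the analogue or tRNA and repeat the titration, including zero enzyme, to leave room for a difference.

6. Retest with another accepted substrate and its own omission controls. O-propargyl-tyrosine is suitable if the variant accepts it, because incorporation without added enzyme has been reported only for the azide.

7. Confirm incorporation by click labeling or mass spectrometry. These examine the product, but cannot establish which enzyme supplied the residue.

8. Repeat the controls whenever the lysate, tRNA or analogue changes, since the host contribution may change too.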